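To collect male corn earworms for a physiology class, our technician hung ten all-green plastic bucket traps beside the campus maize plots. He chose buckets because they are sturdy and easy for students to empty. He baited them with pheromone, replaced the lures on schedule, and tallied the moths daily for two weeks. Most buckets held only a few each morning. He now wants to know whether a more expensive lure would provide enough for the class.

Switch to buckets with a green lid, yellow funnel and white base before spending more on lures. These can take roughly two to four times as many males as all-green ones. The likely reason is that males use vision along with pheromone, even at night, and green plastic has about the same brightness as the leaves behind it. A different lure would leave the bucket just as hard to see.

He should confirm the benefit on campus by setting both kinds in several blocks, with matching lures and no foliage covering them. Each trap should move nightly until it has occupied every position in its block. He can then compare raw catches and nightly shares, calculated as trap catch divided by block total, and note how many moths remain fit for class.

If wire cones are available, he can include some with white cheesecloth around both cone and collector, which raises their catch by a variable amount. White nylon cones also need checking, since it is unsettled whether they outperform green buckets.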